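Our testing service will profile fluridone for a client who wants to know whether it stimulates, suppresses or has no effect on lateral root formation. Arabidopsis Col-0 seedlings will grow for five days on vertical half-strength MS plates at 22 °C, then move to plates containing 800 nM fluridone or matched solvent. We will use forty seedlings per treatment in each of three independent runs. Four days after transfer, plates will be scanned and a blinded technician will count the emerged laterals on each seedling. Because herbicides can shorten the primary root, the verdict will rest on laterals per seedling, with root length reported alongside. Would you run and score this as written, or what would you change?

Our two groups share their first five days, then experience the same transfer and the same solvent, so handling injury and vehicle effects should cancel. Blinding covers counting bias, and forty seedlings in each of three runs is ample, provided we judge consistency across runs. Fluridone blocks carotenoid synthesis and will probably bleach new tissue, but that is part of its action, and the client has not asked for a mechanism.

We are also right to distrust laterals per centimetre of whole root. If the primary root slows while branching carries on, density rises without a single extra lateral. Counting per seedling avoids that, but we should ask when the laterals we count were actually made.

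Lateral sites are specified near the growing tip and take several days to produce an emerged root. A five-day-old seedling therefore arrives on the treatment plate already carrying primordia and specified sites. Four days later, much of what has emerged will come from that stock, which both groups laid down without fluridone, while most root grown during exposure will be too young to show its branches. We could get similar totals even if new formation had fallen sharply, or lower totals simply because emergence was delayed. Solvent controls and repeat runs would reproduce that ambiguity faithfully.

Separating the two populations takes only a pen mark, although the new segment also needs time to branch. About eight days should allow that, and ordinary square plates can accommodate it if seedlings start near the top.

We should make two changes: mark each root tip at transfer, and add a day-eight scan, counting above and below the mark separately. Base the formation verdict on laterals per seedling below the mark, with that segment's length alongside, and report those above as emergence from existing root. I am fairly confident the original score risks masking an effect, though I cannot say how much.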